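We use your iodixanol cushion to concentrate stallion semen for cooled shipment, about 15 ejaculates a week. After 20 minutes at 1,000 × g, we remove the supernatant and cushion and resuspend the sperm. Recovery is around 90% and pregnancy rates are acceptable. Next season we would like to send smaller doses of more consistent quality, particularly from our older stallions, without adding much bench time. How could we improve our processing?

Keep the cushion for stallions that ship well, and use single-layer colloid centrifugation for the older or inconsistent ones. Your 90% recovery is excellent, but dead and DNA-fragmented sperm float on the cushion with the good ones, whereas a colloid selects in the same spin time.

1. Extend the semen to about 100 million sperm/mL.
2. Layer 15 mL over 15 mL of room-temperature equine silica colloid, such as Androcoll-E, in each 50 mL conical tube.
3. Spin at 300 × g for 20 minutes in a swing-out rotor without braking.
4. Remove the upper layers, transfer the pellet with a clean pipette and resuspend to 25 to 50 million/mL.

Expect roughly 30 to 60% recovery, sometimes less from poor ejaculates. If that leaves too few doses, stay with the cushion, standardise residual seminal plasma at about 5 to 10% and compare extenders. Regular collections also help stallions that accumulate aged sperm.

Iodixanol can also select, since damaged sperm tend to sink in 30% while good ones rise. Mix extended semen 1:1 with 60% stock, layer between 40% and 20% (2 mL each), spin at your usual settings and collect the 20%/30% interface. Poor ejaculates may yield only a fifth of their sperm, and larger volumes, cooling and fertility remain untested.

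Before the season, split three ejaculates per candidate between the methods and compare motility after 24 and 48 hours of cooling. Use each stallion's figures to pack enough for 500 million progressively motile sperm at insemination, which may shrink your doses by itself. Go lower only gradually, with insemination close to ovulation, deep in the horn for very small doses, and track pregnancies per cycle.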